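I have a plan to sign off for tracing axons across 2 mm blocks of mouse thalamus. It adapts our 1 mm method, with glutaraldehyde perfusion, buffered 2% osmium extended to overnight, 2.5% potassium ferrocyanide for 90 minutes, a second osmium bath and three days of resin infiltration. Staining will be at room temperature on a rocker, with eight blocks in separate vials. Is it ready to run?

The thickness has doubled, but one bath has kept its old time. A solution that enters by diffusion treats the outside for the whole period and the middle only for whatever remains after it arrives. In a bigger block, that may be very little.

Here the unchanged step is ferrocyanide, and 90 minutes can leave a gradient in 2 mm of brain. A test section from the face could look excellent, and we would discover only well into imaging that axons become hard to follow in the core.

My first impulse is to multiply by four, as I would for osmium. But ferrocyanide can also pull osmium out, beginning at the surface, and a very long soak at room temperature can make tissue fall apart. Its time therefore has to be set separately. Nor is there an agreed ceiling: damage is reported past roughly 12 hours, while 17–22 hours followed by more osmium can stain blocks like ours evenly. Why labs differ is unknown.

I won't sign yet. My preference is to adopt a validated 2 mm brain protocol whole, including its later osmium. Failing that, we will confirm that spare blocks are osmicated throughout, then compare the present 90 minutes with 6, 12, 18 and 24 hours, changing nothing downstream. We will inspect edge and centre by electron microscopy, watching for a pale rim, pale zones around vessels or weak central membranes. The eight blocks will get the briefest bath that allows tracing all the way across.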